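Freshly crushed basalt can release more material into an extracting solution than basalt that has weathered for months, probably because crushing exposes reactive surfaces. Geochemists who subtract the fresh yield as a blank therefore undercount the products of weathering, and may even get a negative amount.

Artificial saliva made only of salts can provoke a layer of cultured mouth cells to release an inflammatory signal. Nobody knows why, and the cells remain viable. An extract delivered in that saliva may seem mild because the background is already so high.

In both cases, the blank produces some of the thing being measured.

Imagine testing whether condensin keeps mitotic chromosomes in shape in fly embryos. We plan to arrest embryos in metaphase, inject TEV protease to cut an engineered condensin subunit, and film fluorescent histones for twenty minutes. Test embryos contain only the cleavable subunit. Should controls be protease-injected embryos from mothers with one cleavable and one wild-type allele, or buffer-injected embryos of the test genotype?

The first choice risks being another active blank. Its chromosomes would be assembled partly from cleavable condensin, and cutting that share could deform them. Like the yield of fresh rock or the response to saliva, that deformation would be subtracted, making condensin seem less important than it is.

With the related complex cohesin in fly oocytes, destroying one allele's product can cause roughly half the full defect, although one allele is normally enough. Laboratories report mixed results, and condensin needs its own test. Choose the buffer-injected embryos, where no target is destroyed, and inject protease into wholly wild-type embryos to assess toxicity. Keep the mixed embryos as a partial-loss group, comparing protease with buffer to learn whether their wild-type protein really protects them.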